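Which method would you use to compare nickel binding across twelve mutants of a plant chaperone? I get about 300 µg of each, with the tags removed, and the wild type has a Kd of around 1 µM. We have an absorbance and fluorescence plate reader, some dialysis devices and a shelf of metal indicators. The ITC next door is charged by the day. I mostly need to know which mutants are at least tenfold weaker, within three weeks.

I'd run a fluorescence competition assay in your plate reader, ideally with mag-fura-2, which nickel quenches and binds somewhat more tightly than your wild type. For a 20 kDa protein, 300 µg is 15 nmol, enough for duplicate curves but only one or two small-cell ITC runs.

- In week one, work up the wild type in 20 mM HEPES, pH 7.5, with 150 mM NaCl, treated with Chelex. Remove EDTA, DTT and imidazole. Titrate nickel into dye alone to get its Kd, starting near 370 nm excitation and 510 nm emission.
- In week two, mix about 0.5 µM dye and 0.4 µM nickel with eight twofold protein dilutions from 40 µM. Duplicate 40 µL wells in a black 384-well plate use about 6.5 nmol. Include wild type, dye alone, dye with nickel, and dye with protein. Read at 30 and 60 minutes to check equilibration.
- In week three, fit a competition model and repeat borderline mutants. Tenfold weaker binders need roughly ten times more protein to restore fluorescence. Report a lower limit on Kd for those that barely compete.

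If no indicator suits, use equilibrium microdialysis and measure nickel with PAR near 500 nm. Book one ITC day only if key mutants need confirming.

Check tag removal on a gel first, since residual His tag or tagged protease can make a weak mutant look normal.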